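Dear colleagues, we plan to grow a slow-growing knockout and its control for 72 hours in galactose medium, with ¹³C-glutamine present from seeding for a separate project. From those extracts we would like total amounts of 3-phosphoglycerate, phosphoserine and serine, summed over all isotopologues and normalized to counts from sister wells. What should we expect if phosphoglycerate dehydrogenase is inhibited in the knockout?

Slow growth could make everything look depleted, but your cell counts take care of that.

The design resembles one that often disappoints, in which a medium ingredient serves as tracer but delivers little label to the pathway. Comparisons of labeled product then become unreliable. This is why serine synthesis on galactose is better traced with a short glucose pulse than with glutamine.

Your 3-phosphoglycerate will probably be weakly labeled too. However, you have asked for totals, and a molecule counts once in the sum whether it is labeled or not. Poor enrichment cannot change that answer.

Send the extracts as planned. If the enzyme is inhibited, expect 3-phosphoglycerate to accumulate in the knockout while phosphoserine and serine fall. We will sum the isotopologues and report each pool per cell, relative to the control.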